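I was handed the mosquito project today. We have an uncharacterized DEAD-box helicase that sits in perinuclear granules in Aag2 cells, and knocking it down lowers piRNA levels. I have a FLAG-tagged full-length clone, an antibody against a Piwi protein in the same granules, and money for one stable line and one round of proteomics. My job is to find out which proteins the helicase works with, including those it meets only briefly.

The construct is my biggest decision. My first thought was to change the motif II glutamate to glutamine, since that traps Vasa with its partners. But the equivalent DDX43 mutant can grip RNA while holding its Argonaute less well. That is only one precedent, yet it means that even a dead ATPase with clamped RNA would not prove I had a protein trap. My single line will be wild type.

I can let complexes assemble normally and try to stop turnover when I open the cells. Without magnesium, the enzyme cannot hydrolyze ATP, so it may hang on longer.

First I will make the lysis buffer: 30 mM HEPES-KOH (pH 7.3), 150 mM potassium acetate, 1 mM EDTA, 5 mM DTT, 0.1% NP-40 and protease inhibitors. No magnesium or ATP goes in. I must check my anti-FLAG beads against that much DTT. Binding will take one hour at 4°C, followed by three washes in the same solution.

I cannot assume chelation will win, because it has little testing behind it. Two more pellets will therefore get 5 mM magnesium acetate in place of EDTA, one of them with AMP-PNP too. Parental cells will go through all three treatments. For each, I will calculate Piwi signal divided by recovered FLAG signal and check enrichment over the parental background. If the antibody disappoints, I will look for bait-specific silver-stained bands.

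Piwi cannot speak for every partner, since nucleotide may recruit one protein and evict another. The proteomics run must cover both the better nucleotide-free buffer and the AMP-PNP buffer.

Afterward, promising hits get reciprocal endogenous IPs and pull-downs with purified helicase. I will put magnesium back for any ATPase assay, and I will not interpret missing ribosomal proteins in EDTA samples. A mutant can join the project later if it recovers partners better than wild type.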